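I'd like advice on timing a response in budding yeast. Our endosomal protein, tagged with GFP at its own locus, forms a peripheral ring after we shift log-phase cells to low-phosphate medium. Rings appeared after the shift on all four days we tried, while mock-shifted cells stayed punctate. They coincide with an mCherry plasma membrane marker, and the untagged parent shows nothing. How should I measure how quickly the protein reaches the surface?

The ring is carried by GFP, and it has followed the shift on four separate days. Surface rings call for a tag swap when they come from mTagBFP2 fusions, which can show spurious plasma membrane signal in one experiment and none in the next. Your strain has no such fusion, so go ahead with the time course.

1. Image shifted and mock-shifted cells at time zero and then about every five minutes until the response levels off. Shorten the interval if the rise is fast.
2. Keep temperature and acquisition settings constant, and use fresh fields to limit bleaching.
3. Outline each cell's edge using the mCherry channel. After subtracting background, divide the green intensity within that band by the whole cell's green intensity in the same midplane section.
4. Plot this fraction against time, and read off when it is halfway from baseline to plateau.
5. Repeat with independent cultures on three days, and report each half-time along with the mean and spread.

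The mock series will show whether handling alone contributes to the rise.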